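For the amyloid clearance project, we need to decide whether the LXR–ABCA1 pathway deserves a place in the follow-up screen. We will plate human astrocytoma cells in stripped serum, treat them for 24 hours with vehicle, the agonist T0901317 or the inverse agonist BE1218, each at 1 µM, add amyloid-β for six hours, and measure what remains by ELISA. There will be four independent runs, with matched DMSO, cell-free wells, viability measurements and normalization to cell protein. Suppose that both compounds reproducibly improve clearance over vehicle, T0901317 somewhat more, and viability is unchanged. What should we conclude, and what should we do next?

If clearance tracked LXR-driven ABCA1 expression, we would expect the agonist to improve it and the inverse agonist to worsen it or do nothing. Stripped serum removes some of the receptor's natural ligands, so a flat response to BE1218 would be unsurprising, but that does not explain an improvement. Nor does the larger effect of T0901317 rescue the prediction, because both compounds sit on the same side of vehicle.

We can probably set aside solvent effects, toxicity and differences in cell number, given the matched DMSO, unchanged viability and protein normalization. Cell-free wells cover simple loss to plastic, and four runs make chance unlikely. They do not exclude the cells secreting something, such as lipidated apoE, that hides amyloid from the ELISA antibodies, so for now we have only shown less detectable peptide.

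The deeper problem is that an opposing pair of drugs tests a pathway only if each acts mainly through it in these cells. T0901317 can also engage PXR and other nuclear receptors at micromolar concentrations, and we have not shown that BE1218 lowers ABCA1 here. They might share an unrelated action. Alternatively, the agonist could work through ABCA1 while the inverse agonist changes uptake by suppressing lipid synthesis. We cannot tell which, so dropping the pathway would be as premature as advancing it. Another dose series would probably leave the same ambiguity.

We should therefore record the result as unexplained and hold the pathway's place until we have repeated the three treatments in ABCA1-knockout and matched control cells, blotting for ABCA1 to confirm both its loss and each drug's effect in the controls. If T0901317 induces ABCA1 and its benefit disappears in the knockout, the pathway enters the screen. If the benefit persists undiminished, we leave it out.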